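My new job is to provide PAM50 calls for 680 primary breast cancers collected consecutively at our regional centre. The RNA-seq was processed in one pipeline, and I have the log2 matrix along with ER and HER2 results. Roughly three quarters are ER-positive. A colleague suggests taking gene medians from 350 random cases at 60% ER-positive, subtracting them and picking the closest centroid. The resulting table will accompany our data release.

These profiles come from tumours whose biology varies continuously, so plenty will correlate nearly as well with their second centroid as their first. Each random subset gives slightly different medians, enough to reverse those close contests. Even with 350 cases, I should expect two runs to disagree on around 5% of patients.

So my colleague's recipe is just my first pass. With all 680 labelled, I will find each gene's mean log2 value in each of the K subtypes and set reference(g) = [mean(g,1) + … + mean(g,K)] / K. Equal weights keep our many luminal cancers from taking over. Normal-like stays out of the average if I have only a handful. Then I will subtract this from the original matrix and assign again by highest Spearman correlation.

Disagreement ought to drop to around 1%. I will measure it pairwise over ten starting subsets, since small standard errors on medians cannot tell me how many labels flip. The release will flag remaining switchers and close calls, include the reference for identically processed samples, and explain that stability does not establish biological truth.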